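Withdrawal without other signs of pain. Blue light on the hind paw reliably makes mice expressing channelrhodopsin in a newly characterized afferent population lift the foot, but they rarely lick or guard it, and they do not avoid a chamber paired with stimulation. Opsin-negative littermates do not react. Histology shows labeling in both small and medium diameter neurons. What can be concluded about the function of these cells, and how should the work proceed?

Activating these afferents is sufficient to trigger withdrawal, but that does not establish them as nociceptors. The likeliest explanation is a touch-like or startling sensation. Alternatively, stimulation may recruit a nociceptive subset too weakly to be aversive. Soma size cannot distinguish these, although the littermates argue against heating or visual artifacts.

First, co-stain for NF200, CGRP, IB4 and TH, and examine the skin endings. Then compare single 5 ms pulses with 2, 5 and 20 Hz trains, scoring high-speed video blind. Repeat place avoidance alongside a nociceptor line such as TRPV1-Cre to confirm that the assay works.

Recordings from light-responsive fibers will establish conduction velocity and natural stimuli, while silencing during brush, pinprick and heat will test necessity. If the population proves mixed, separate it intersectionally.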